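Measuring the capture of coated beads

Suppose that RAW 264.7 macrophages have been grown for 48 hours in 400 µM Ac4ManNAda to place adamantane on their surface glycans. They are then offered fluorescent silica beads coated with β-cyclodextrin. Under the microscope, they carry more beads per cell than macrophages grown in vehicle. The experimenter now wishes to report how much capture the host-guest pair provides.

The vehicle comparison can overstate recognition because adamantane itself activates these macrophages. Before any bead arrives, this treatment raises CD11b and takes CD86 and F-actin to roughly the levels induced by lipopolysaccharide (LPS). Nitric oxide is not induced, so a Griess assay misses the change.

Divide one labeled batch among plain beads, coated beads, and coated beads preblocked with amantadine. Recognition is coated-bead capture minus plain-bead capture, and blocking should remove much of it. Estimate activation separately as labeled minus unlabeled capture of plain beads.

Next, trace the cause in cultures without cyclodextrin. Alongside vehicle, the full reagent and LPS, run tag-only controls (amantadine and adamantanecarboxylic acid, up to 800 µM) and sugar-only controls (2 mM ManNAc, which enters poorly, and 400 µM Ac4ManNAc). Express each marker as treated fluorescence divided by vehicle fluorescence. Expect partial activation from the free tags and none from ManNAc.

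These expectations rest on one cell line, and the mechanism is unknown. Acetylation and contamination have not been excluded, so keep the Ac4ManNAc control and test for endotoxin.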